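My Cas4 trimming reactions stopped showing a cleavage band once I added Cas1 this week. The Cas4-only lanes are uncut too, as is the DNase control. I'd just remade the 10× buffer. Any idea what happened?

The new 10× buffer is almost certainly responsible, most likely because it has no available divalent metal. Cas4 and DNase I both need it, and the failure in lanes without Cas1 means Cas1 can't be the sole explanation.

These are the mistakes I'd consider, in order:

1. The MgCl2 or MnCl2 was omitted or added at its 1× concentration. A 10× stock typically needs 50 to 100 mM magnesium or 10 to 20 mM manganese, depending on your recipe.
2. EDTA went in by mistake or at too high a concentration, tying up the metal. Remake the buffer without it.
3. The pH or salt is well off, perhaps from unadjusted buffer or the wrong stock bottle. Check a 1× dilution with pH paper and go over the calculations.
4. If you use manganese, it may have oxidised in an alkaline stock. A brown tint or precipitate gives this away, and the fix is to add it fresh to each reaction.

The quickest test uses just substrate and DNase, for 10 minutes at 37 °C. Compare the new buffer, the new buffer plus 10 mM fresh MgCl2, and the old buffer or commercial DNase buffer, with an undigested lane beside them. Rescue by magnesium points to missing or chelated metal. If only the old or commercial buffer works, suspect pH, salt or a large excess of EDTA. If none works, try fresh substrate and water, since an inhibitor may be coming in with those.

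Whichever buffer fault it is, remake it and confirm that Cas4 alone cuts again before repeating the Cas1 comparison. Give the Cas4-only lanes a matching volume of Cas1 storage buffer, so carried-over salt or EDTA doesn't masquerade as an effect of Cas1. I'd also keep the metal and DTT as separate stocks from now on, and save an aliquot of each working buffer for testing the next batch.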